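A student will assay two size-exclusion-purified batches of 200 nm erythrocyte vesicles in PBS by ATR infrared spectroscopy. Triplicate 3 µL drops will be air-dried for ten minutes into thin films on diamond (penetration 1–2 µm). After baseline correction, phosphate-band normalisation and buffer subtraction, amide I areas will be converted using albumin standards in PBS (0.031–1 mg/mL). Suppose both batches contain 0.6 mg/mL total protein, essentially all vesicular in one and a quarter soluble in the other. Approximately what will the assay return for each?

Amide I absorption comes mainly from peptide backbone carbonyls, so protein contributes whether it is soluble, membrane-bound or enclosed. A 200 nm vesicle is much smaller than the penetration depth, and its membrane does not screen its contents. Drying deposits both vesicles and soluble protein on the crystal, while normalising to the PBS phosphate largely corrects for how much of each film is sampled.

Vesicle phospholipids also absorb in the phosphate region, which could inflate the reference band. However, they supply roughly 0.5 mM phosphate against about 10 mM from PBS. That is an effect of around 5%, and the difference between batches is only a quarter of it. Integrating the whole amide I band also limits the effect of structural differences between albumin and the sample proteins.

The assay therefore reports total protein and will return approximately 0.6 mg/mL for both batches, even though the second contains only 0.45 mg/mL of vesicular protein.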